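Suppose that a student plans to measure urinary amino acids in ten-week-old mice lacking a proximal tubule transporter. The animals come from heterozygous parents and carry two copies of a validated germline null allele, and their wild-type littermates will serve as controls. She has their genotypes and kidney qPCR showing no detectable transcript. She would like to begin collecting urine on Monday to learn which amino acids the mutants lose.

**1. When can a missing transcript give a misleading signal that kidney knockouts are ready?**

This can happen when a gene is deleted in tissue that already contains its protein. After doxycycline-induced deletion of LAT4 in mouse tubules, for example, about two thirds of the cortical protein remains at two weeks, although the mRNA is nearly gone. Testing then risks understating the defect, so such experiments are timed by protein loss in cortex.

**2. Which fact decides whether that concern applies to her animals?**

They inherited a null allele from each parent. Their kidneys developed without a working copy of the gene and have never made the functional transporter. There is no induction date to count from and no earlier supply of protein to lose.

**3. Should she change her schedule or add a measurement?**

No. The allele is validated, and genotyping identifies the mice that lack the transporter. She should start on Monday, compare the mutants with their littermates, and interpret the differences as effects of lifelong absence of the protein.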